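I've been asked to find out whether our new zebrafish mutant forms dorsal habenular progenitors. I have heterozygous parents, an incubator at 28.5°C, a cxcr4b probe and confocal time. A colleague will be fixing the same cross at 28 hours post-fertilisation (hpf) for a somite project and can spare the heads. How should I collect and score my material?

With those heads, a single transcript would be my whole evidence of identity. Unrelated populations often share such a badge, and one can fill in for another that is missing. Mouse colonisation work has this problem: resident staphylococci can share the inoculated strain's sequence type, so a failed inoculation looks successful.

My residents would be the pineal projection neurons, which lie between the habenulae and also express cxcr4b. They supply most of the bilateral staining at 28 hpf and can remain in mutants with no habenular progenitors. Normal habenular signal is then just a few left-sided cells, if any. I could miss a total loss.

So I'll collect my own embryos at about 36 hpf. I'll combine fluorescent cxcr4b staining with HuC/D and a nuclear stain, take dorsal confocal sections, outline the pineal, and score each flanking habenula. Absence will count only if essentially all stage-matched siblings are positive. The rest of the clutch will grow to 48 hpf for confirmation with brn3a, excluding the tectum.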